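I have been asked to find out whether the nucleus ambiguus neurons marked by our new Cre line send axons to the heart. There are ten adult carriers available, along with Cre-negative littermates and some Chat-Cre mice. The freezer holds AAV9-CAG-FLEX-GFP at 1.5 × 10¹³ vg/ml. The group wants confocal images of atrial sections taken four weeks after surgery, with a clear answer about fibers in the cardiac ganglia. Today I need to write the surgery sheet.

A quick trial would pass the undiluted stock as safe because the mice woke up well, and I could then lose the cohort before collecting a single heart. The toxicity reported with AAV in the ventrolateral medulla appears abruptly at two to three weeks, while these axons need three to four weeks to label.

My most important decision is therefore the dilution. Mixing 2 µl of stock with 18 µl of cold sterile PBS gives 1.5 × 10¹² vg/ml, within the suggested 1–2 × 10¹² range. I will place three 50 nl deposits along the right nucleus ambiguus, roughly 300 µm apart from front to back, to catch its dispersed cardiac cells. The pipette stays put for five minutes each time. One side is enough.

Vector genomes equal titer in vg/ml times nanoliters times 10⁻⁶, so each deposit contains 7.5 × 10⁷ and each mouse gets about 2.3 × 10⁸.

That dose rests on practical experience, with no known mechanism or established safety limit. Before using the carriers, I will keep a few injected Chat-Cre mice for the whole month. I will write down humane endpoints in advance and log weight, breathing and activity every day, taking extra care after the first week. Any late decline means a lower dose.

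After perfusion on day 28, I will stain atrial sections with antibodies against GFP and the ganglion marker PGP9.5, and suppress autofluorescence with 0.1% Sudan Black. If fibers are faint, I will work on the staining first.

To answer yes, I need GFP in ChAT-positive ambiguus cells, none in injected Cre-negative littermates, and none in the dorsal motor nucleus of the vagus, whose axons also reach the heart. To answer no, I need labeled ambiguus cells in the carriers and clear cardiac fibers in Chat-Cre mice given the same dose.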